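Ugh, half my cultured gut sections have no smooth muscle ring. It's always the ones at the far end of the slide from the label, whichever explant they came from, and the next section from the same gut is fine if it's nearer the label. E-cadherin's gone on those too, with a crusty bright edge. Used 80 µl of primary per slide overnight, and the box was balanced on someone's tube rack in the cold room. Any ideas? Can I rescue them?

Your slides were probably tilted, so the primary drained towards the label and the far sections dried out. The crusty edge and loss of both markers fit that, and the good neighbouring sections suggest the muscle is there. Also, 80 µl is marginal for an uncovered slide, so evaporation may have contributed. Check DAPI or brightfield for the ring to make sure the tissue is still present.

Rescue is worth one try, although drying often leaves permanent background:

1. Soak off the coverslips in PBS, assuming aqueous mountant, and let them slide away unaided.
2. Wash three times for 10 minutes in PBS with 0.1% Tween 20.
3. Repeat antigen retrieval if you used it originally, then block for an hour.
4. Reapply primary overnight, followed by secondary as usual.

If E-cadherin returns cleanly, you can reasonably judge whether the ring is present, but don't compare intensities. Otherwise, stain spare sections or use the good neighbours, and record the dried ones as technical failures.

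Next time, draw a hydrophobic barrier and use 200 to 300 µl per slide, or spread 100 to 150 µl under a Parafilm coverslip. Put the slides above wet tissue in a sealed box on a level shelf, away from the fan. A drop of water on a blank slide will show you whether it's level.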